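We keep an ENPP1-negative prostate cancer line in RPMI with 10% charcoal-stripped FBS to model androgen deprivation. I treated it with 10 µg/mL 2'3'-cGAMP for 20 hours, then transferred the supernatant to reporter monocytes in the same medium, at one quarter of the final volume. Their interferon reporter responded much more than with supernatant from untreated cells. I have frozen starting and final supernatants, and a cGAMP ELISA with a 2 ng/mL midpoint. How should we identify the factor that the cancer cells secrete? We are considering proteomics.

Hold off on proteomics, because the active factor may be the cGAMP you added. Ordinary FBS degrades cGAMP through soluble ENPP1, but charcoal-stripped FBS can lack that activity, even though stripping is aimed at small molecules. Your cancer cells supply no ENPP1 either, so expect most of the dose to remain. The monocytes may have received close to 2.5 µg/mL, or about 3.7 µM, which could stimulate them directly.

1. Measure the carryover. Dilute both starting and final supernatants 1:5,000, which is the expected 10,000 ng/mL divided by your midpoint. A dilution chosen for trace leftovers would put the final sample far outside the curve.
2. Divide the final concentration by the starting concentration to obtain recovery. Divide the final concentration by four to obtain the dose that reached the monocytes.
3. Check your serum by incubating cGAMP in cell-free medium for 20 hours. The evidence for stability comes from one commercial product, so lots need testing. Poor recovery here points to the serum. Loss only with cells calls for checking for leftover ordinary FBS and testing an ENPP1 inhibitor.
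4. Spike supernatant from untreated cancer cells with the measured final concentration of cGAMP. Transfer it exactly as before, alongside treated supernatant and the incubated cell-free medium. Use several dilutions so that reporter saturation cannot hide a difference.
5. Digest a portion of treated supernatant with recombinant ENPP1, confirm by ELISA that the cGAMP is gone, and test it on the monocytes. Include an enzyme-only control.

If the matched spike reproduces the response and digestion abolishes it, carryover is sufficient to explain your result. If treated supernatant outperforms the spike and retains activity after digestion, a secreted factor is worth pursuing. Test type I interferon receptor blockade first, and then consider proteomics.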